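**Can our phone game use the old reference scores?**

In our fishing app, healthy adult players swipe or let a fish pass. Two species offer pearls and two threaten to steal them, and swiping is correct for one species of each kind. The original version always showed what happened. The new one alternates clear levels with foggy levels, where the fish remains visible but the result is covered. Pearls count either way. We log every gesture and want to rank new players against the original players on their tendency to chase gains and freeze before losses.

**Top answer**

Use only the clear levels for that comparison, and check that their scores resemble the old distribution before ranking anyone. Fog removes feedback, which can raise measured Pavlovian bias by perhaps a third to a half. Mixing levels could make ordinary players look unusually biased.

For each level, calculate accuracy on the four species and form (swipe-to-gain − swipe-to-keep) + (pass-to-keep − pass-to-gain). Model that score using fog, centered level number and their interaction, with player intercepts and fog slopes where estimable.

Then plot every species separately. The pattern to look for is less swiping at both thieves, with little change for the pearl givers. Players miss more necessary swipes but make more correct passes, so a steady or improved total is no assurance that the levels are equivalent.

Avoid calling any increase a loss of perceived control, because general caution could also explain it when swipe-to-gain is nearly perfect. The expected increase rests on sparse laboratory evidence, and your within-player comparison will show whether it carries over to phones.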